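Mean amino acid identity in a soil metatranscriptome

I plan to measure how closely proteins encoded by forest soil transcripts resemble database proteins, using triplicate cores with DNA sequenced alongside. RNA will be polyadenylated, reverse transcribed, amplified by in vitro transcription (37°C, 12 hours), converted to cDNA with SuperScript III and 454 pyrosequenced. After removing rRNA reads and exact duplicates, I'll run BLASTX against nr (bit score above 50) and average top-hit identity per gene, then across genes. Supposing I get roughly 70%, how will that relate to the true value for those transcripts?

Your readout counts mismatches between translated reads and their nearest database proteins, so copying errors look just like evolutionary divergence. The RNA passes through reverse transcription and in vitro transcription, which the DNA avoids. However, those enzymes make roughly one error per ten thousand bases per step. Even a pessimistic total of one per thousand would alter only about 0.2% of amino acids. Lowering identity by five points would take roughly thirty times that. The twelve-hour incubation mainly makes more copies from the same templates, so errors do not compound as in PCR.

Pyrosequencing errors are commoner, but are mostly homopolymer insertions and deletions. These shift the frame and usually shorten or split a BLASTX alignment, with little effect on the identity of what remains. If your transcripts matched the database perfectly, you would see identities in the high nineties, nowhere near 70%.

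The bit score cutoff sets the scope of the number. Short, divergent reads fail it, and local alignments favour conserved stretches, so the mean describes the matched regions and would overstate identity if extended to unmatched transcripts or whole proteins.

For the sequences you score, roughly 70% should be close to the true value, with technical errors lowering it by probably a point or less. The missing 30% is overwhelmingly real divergence from the database. Report it as mean top-hit identity over aligned regions, with the read length, fraction of reads matched and nr version.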